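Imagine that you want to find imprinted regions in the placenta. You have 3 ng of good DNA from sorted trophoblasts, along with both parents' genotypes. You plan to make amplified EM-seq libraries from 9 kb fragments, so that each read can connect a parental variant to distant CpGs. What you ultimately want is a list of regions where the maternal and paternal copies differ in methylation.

That list depends on independent molecules from each allele, and PCR duplicates add none. Standard denaturation, at 85 °C in 20% formamide, probably snaps long templates before you ever copy them. So let the solvent do more of the melting. Combine 6.6 µL of protected DNA with 13.4 µL formamide, about 67%, and heat for ten minutes at 80 °C. Chill, then go directly into the 100 µL deamination, because APOBEC tolerates the carryover. Expect more library. Greater complexity is less certain, so count deduplicated reads per allele before calling anything imprinted.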